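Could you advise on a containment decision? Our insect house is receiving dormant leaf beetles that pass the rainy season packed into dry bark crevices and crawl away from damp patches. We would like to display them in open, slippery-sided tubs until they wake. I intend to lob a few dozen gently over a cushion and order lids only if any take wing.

Keep the tubs covered. Dormant beetles can ignore being lobbed yet fly when they need to escape, and yours evidently dislike damp.

Inside a mesh cage, set an earthen tile in a tray, touching no walls, with water halfway up its sides. Place about 20 beetles on its wet top, where reaching dryness requires flying. Count takeoffs, noting swimmers separately.

This approach comes from darkling beetles and is unproven for yours, so check it with active adults when possible, and change stimulus if they readily cross water. One flight justifies lids, whereas none cannot guarantee containment.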